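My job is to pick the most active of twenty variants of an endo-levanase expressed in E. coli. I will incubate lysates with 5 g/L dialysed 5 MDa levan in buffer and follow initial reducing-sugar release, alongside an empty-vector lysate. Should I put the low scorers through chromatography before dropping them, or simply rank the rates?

Dropping candidates on one readout makes me ask whether the signal needs anything beyond the activity. On levan agar it does, because clearing probably takes extensive digestion. Expressing E. coli makes a turbid halo there, while concentrated pure enzyme clears a centre. With plates, I would have to accept either change and check plugs by thin-layer chromatography.

But nothing in my assay waits for the levan to turn transparent. Each hydrolysed bond exposes a reducing end, whether the fragments are long or short. The partial digestion that clouds a plate therefore registers directly, and a highly active variant cannot hide that way.

I will simply rank the rates. I will take each slope from the early linear range, subtract the empty-vector slope, divide by the amount of endo-levanase in each lysate, and carry the best variants forward.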